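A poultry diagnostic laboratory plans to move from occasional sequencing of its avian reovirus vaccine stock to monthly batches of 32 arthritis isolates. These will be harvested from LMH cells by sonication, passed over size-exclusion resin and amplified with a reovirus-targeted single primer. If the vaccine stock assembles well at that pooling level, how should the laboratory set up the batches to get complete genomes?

Most people would first copy the vaccine settings and buy more reads if genomes came back incomplete. However, host nucleic acid survives the resin, and field isolates can give only a few percent viral reads, so extra sequencing mostly buys chicken sequence. The material is probably too large for the resin to trap, though overloading is possible. A culture-adapted control can conceal the shortfall, as is known from one vaccine strain.

Add host rRNA depletion, which costs about USD 2 per sample and roughly two hours.

1. Clarify 350 µL of lysate. Give it two 45-minute treatments with 100 µL of 50% Capto Core 700 slurry, and extract the RNA.
2. To 12 µL of RNA, add 2 µL of hybridization buffer and 1 µL of 10 µM DNA probes targeting chicken ribosomal and mitochondrial RNA.
3. Incubate for 2 minutes at 95 °C, ramp down to 22 °C at 0.1 °C per second, and hold for 5 minutes.
4. Treat 5 µL with 2 µL of RNase H in a 10 µL reaction for 30 minutes at 37 °C.
5. Treat with 2.5 µL of DNase I in 40 µL for another 30 minutes at 37 °C.
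6. Clean up with 2.2X beads. Keep both this and the DNase step, since they may provide some of the benefit.
7. Reverse transcribe and amplify as before. Usually more than half the reads will be viral.
8. Pilot several arthritis isolates and calculate reads per sample as 200 × 23,500 ÷ (viral fraction × read length). This 200× mean is a starting point for reaching 30× on each segment.
9. Filter out host reads, assemble de novo, and confirm ten segments totaling about 23.5 kb. Isolates that have not been plaque-purified can still fall short.

Keep the vaccine as a reagent check. Deplete every batch unless a pilot of the same stock and preparation already covers every segment at the planned pooling.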